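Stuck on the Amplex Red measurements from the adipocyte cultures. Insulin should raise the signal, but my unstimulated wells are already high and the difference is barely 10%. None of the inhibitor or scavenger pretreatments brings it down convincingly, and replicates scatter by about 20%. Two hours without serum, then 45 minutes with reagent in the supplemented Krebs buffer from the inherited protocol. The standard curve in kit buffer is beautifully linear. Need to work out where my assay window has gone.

My best bet is that the supplemented Krebs is generating signal without the cells. That would explain why no pretreatment helps, and a standard curve in kit buffer would never reveal it. BSA is my first suspect if the recipe includes it, followed by any thiols, NAD(P)H or flavins. Next comes light, since resorufin promotes further Amplex Red oxidation. Third is adipocyte carboxylesterase, which can convert the probe without peroxide.

I can separate these on one plate. I'll run cell-free wells containing kit buffer, plain Krebs, complete Krebs and Krebs missing each supplement in turn, all with and without a 1 µM peroxide spike. They'll get 50 µM Amplex Red and 0.1 U/mL HRP for 45 minutes at 37°C. Alongside, I'll run basal and insulin-treated cells with complete reagent, without HRP, and with 500 U/mL catalase present during the assay. I'll read every five minutes, leaving duplicates unread until the end.

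If complete Krebs alone approaches my basal signal, I'll drop or replace the offending supplement, trying 0.1% fatty-acid-free BSA if albumin is responsible. Poor spike recovery would point to a scavenger such as pyruvate. Higher signal in repeatedly read wells means fewer flashes and stricter darkness. Cell-dependent signal without HRP suggests esterase, so I'd try 100 µM PMSF. Only if the high basal is both cell-dependent and catalase-sensitive will I blame cell stress and use gentler washes. If any of my scavengers was a superoxide dismutase mimic, such as Tempol, its failure tells me little, since these turn superoxide into the peroxide I'm measuring.

For the real experiment, I'll make standards in the final buffer, add 100 nM insulin together with the reagent, and compare catalase-sensitive slopes over the first 10 to 15 minutes, because a brief burst gets buried in a long endpoint. Normalising to DNA should help with scatter from lost cells.

If the blanks are clean and there's still no window, I'll check phospho-Akt to confirm the cells respond to insulin, then move to an intracellular sensor such as HyPer7.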